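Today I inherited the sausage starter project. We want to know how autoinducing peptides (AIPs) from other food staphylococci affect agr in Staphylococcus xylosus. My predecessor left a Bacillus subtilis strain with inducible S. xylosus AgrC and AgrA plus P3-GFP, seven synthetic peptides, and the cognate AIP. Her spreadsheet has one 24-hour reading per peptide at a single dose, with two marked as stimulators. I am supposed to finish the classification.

Her two stimulators need the closest look. Natural AIPs and their near relatives can activate a receptor in B. subtilis even when they inhibit it at home. AIP-III does this on S. aureus AgrC-I, reaching about seven tenths of the cognate response. Most peptides keep their direction, but the evidence is thin and I have none for S. xylosus, so I'll pilot doses and reading times as I go.

I need the size of my window first. I'll define F as blank-corrected fluorescence divided by OD600 and measure it without inducer, with inducer and vehicle, and with inducer and saturating cognate AIP. AgrA can drive P3 without any peptide, sometimes leaving only a twofold rise available. If my vehicle wells are bright, I'll check a strain with AgrA alone and try less inducer, watching growth and inhibitor responses.

Next I want several known inhibitors run alone, including foreign AIPs. If none are established for this receptor, I'll have to identify some in S. xylosus itself.

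Then each candidate gets a score of (F_sample − F_vehicle)/(F_cognate − F_vehicle). I won't clip negatives, because they could indicate inverse agonism, and even 0.7 won't convince me that I have a native activator.

The biggest gap in the spreadsheet is competition. All seven peptides must be tested against cognate AIP. I'll borrow the S. epidermidis conditions, 1 µM candidate against 200 nM cognate, and adjust from there. If either stimulator pulls that signal down, I'll record it as a partial agonist in Bacillus and a possible inhibitor in the starter.

Ranking will come from full titrations, since one dose can hide large differences between agonists.

Finally, any effect we intend to act on gets repeated in an S. xylosus reporter. Putting the complete operon into Bacillus might be easier, but it would leave me in the same foreign host, where native inhibition can still go missing. Until then, her two labels stay provisional.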